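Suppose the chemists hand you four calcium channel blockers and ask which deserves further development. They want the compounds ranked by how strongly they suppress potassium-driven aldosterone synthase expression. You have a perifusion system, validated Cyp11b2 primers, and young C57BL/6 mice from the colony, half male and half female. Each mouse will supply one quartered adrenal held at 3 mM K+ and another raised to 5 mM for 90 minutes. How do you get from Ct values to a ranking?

First, build the ranking on female tissue. Percent inhibition has the vehicle response in its denominator. Female fragments give you about a doubling to work with, while male fragments give essentially no increase. Use males and you are dividing by noise. Pool the sexes and you lose about half your window, and a compound that happens to get more males looks falsely potent.

So assign about six females to each blocker, to vehicle, and to 10 nM tacrolimus as a control for full blockade. Feed potassium-deficient chow the night before, a customary step that has not been shown to be essential. After half an hour of equilibration, start the drugs at matched concentrations, an hour ahead of the potassium.

Now subtract each stimulated gland's reference-normalized Ct from its partner's, and call that induction I. Percent inhibition on this log scale is 100 × (1 − mean I with drug / mean I with vehicle). Rank only once vehicle gives about one cycle. Our knowledge of males is limited, so check yours with vehicle and analyze them separately.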